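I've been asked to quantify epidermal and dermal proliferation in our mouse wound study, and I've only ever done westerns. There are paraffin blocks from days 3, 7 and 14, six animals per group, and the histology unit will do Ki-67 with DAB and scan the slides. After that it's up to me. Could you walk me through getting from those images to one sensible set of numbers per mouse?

Use QuPath, which is free, and aim for two main numbers per mouse: the percentage of Ki-67 positive basal keratinocytes at the wound edge, and positive cells per square millimetre of wound bed. Ask histology for sections through the wound centre, stained together, with a no-primary control.

Code the filenames so you are blinded, create a project, and set the image type to Brightfield H-DAB. Outline the basal epidermis for 500 µm outward from each original wound margin, keeping the new epidermis over the wound as a separate region. Then outline the granulation tissue, excluding scab, follicles and folds. Have someone experienced check your first outlines, especially at day 14, when margins are harder to see.

Run Positive Cell Detection using optical density sum for detection and nuclear DAB mean for scoring, starting at a threshold of 0.2. Tune it against hand counts from all three days, then freeze the settings. Watch for neutrophils at day 3, which can look pale brown and inflate even counts per area. If their lobed nuclei score positive, add a higher threshold that excludes them and report strong positives too, checking that clearly labelled cells still count. The dermal count includes immune and endothelial cells, so don't call it fibroblast proliferation.

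Export the measurements and pool both edges and ideally two or three sections, dividing total positives by total cells or area. Keep dermal percentage positive too, because cellularity changes during healing. Plot each mouse as one point and, assuming separate animals each day, use two-way ANOVA for group and day.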